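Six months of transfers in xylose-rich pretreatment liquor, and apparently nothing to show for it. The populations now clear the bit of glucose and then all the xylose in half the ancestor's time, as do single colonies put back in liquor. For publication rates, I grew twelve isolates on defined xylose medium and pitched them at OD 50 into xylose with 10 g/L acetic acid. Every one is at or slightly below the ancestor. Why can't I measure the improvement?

Your improvement looks real, but the assay probably bypasses what you selected for.

1. I'd suspect the xylose preculture first. Even xylose-rich liquor may select for a faster switch from glucose to xylose under acid stress, and xylose-grown cells have already switched.
2. They may have evolved shorter lag or better tolerance of furans and phenolics. Your medium omits those inhibitors, and OD 50 hides growth advantages.
3. Your acid challenge may be too harsh, so match the liquor's acetate and pH.

Grow the ancestor and three isolates separately on glucose and xylose, harvest while sugar remains, wash, and repeat your assay with and without acid. Calculate uptake from pitching so lag counts. An advantage only after glucose points to the switch.

Failing that, compare them, identically precultured, in liquor and in defined medium with matched sugars, acetate and pH, at both your transfer density and OD 50. An advantage only at low density suggests lag, survival or growth. If it appears only in liquor, add back furans and phenolics separately.

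For publication, report lag, volumetric rates and completion time in liquor, with defined medium rates from both precultures.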